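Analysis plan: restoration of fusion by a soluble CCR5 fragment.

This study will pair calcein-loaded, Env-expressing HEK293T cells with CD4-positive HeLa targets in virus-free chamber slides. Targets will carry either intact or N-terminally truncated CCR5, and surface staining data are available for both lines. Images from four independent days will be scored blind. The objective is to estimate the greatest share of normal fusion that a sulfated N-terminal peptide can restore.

**Primary condition.** Peptide at 200 μM will be present from cell mixing, through a two-hour fusion-arrested hold and two further hours at 37°C. Continuous exposure is essential because engagement of truncated CCR5 appears both slow and peptide-dependent. Each line will be held at its warmest nonfusing temperature, established beforehand. We anticipate 27°C for truncated CCR5 with peptide. The 18°C anticipated for intact CCR5 would hinder the truncated receptor.

**Endpoint.** F will equal fused cells divided by fused cells plus unfused targets contacting an effector. Percent rescue will equal 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

**Secondary conditions.** Immediate 37°C coculture and peptide added for the hold's final 30 minutes will be analyzed separately, since both can understate rescue severalfold. They will test whether timing established for a single Env applies to ours.

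**Validity.** Chambers receiving saturating gp41 inhibitor just before warming must show essentially no dye transfer. Rescue will be called maximal only if longer holds add nothing. It will be reported alongside receptor densities, as capacity under favorable conditions.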